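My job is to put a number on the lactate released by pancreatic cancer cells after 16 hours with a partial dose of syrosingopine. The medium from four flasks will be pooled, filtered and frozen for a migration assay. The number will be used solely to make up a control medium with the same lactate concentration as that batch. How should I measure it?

This is output through a restricted exit, which can rebound as product builds up behind it. Retained lactate may offset the inhibitor, while falling intracellular pH may slow glycolysis independently. Labs get differing results, so before claiming anything about export limitation I'd have to check permeability and pH against sustained flux.

But I'm only matching what ends up in a bottle. Whichever of those effects occurs, it is already included in that concentration. An ordinary enzymatic L-lactate assay will do. I'll dilute an aliquot into the standard curve's range, read it in triplicate, and bring the control medium to the same value.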